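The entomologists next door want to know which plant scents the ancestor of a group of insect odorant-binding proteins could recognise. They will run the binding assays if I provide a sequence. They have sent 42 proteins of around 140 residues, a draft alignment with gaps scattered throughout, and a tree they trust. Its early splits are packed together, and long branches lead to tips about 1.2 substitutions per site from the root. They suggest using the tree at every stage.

Those tightly packed splits beneath long branches catch my eye. With so much divergence and so many gaps, the aligner will shape the ancestor, and using the tree everywhere is safe only with some programs. PRANK improves with a correct guide tree. PAGAN and Clustal Omega often improve at younger nodes but can deteriorate at the root.

I will therefore start from MAFFT L-INS-i (`--localpair --maxiterate 1000`), usually the better bet for the deepest ancestor of a single domain, and use tree-guided PRANK as a second opinion. Without trimming either alignment, I will compute marginal ancestors on the entomologists' tree, with indels inferred by likelihood.

They will get both sequences with the conflicts highlighted, especially any near the binding pocket. If one runs well past 140 residues, I will suspect that homologous positions were scattered over extra columns. Reconstruction seems to forgive that less readily than squeezing unrelated positions together.

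I cannot promise that a preference derived from simulation holds for these insects. Simulating their family and checking recovery of the root would show whether it is plausible.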